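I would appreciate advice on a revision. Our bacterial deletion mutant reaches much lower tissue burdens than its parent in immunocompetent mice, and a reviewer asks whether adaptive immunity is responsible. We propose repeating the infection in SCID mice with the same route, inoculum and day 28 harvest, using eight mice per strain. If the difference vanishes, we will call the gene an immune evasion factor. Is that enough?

Not quite, because the difference could vanish on account of your inoculum. The example to bear in mind is DbpA/DbpB-deficient Borrelia burgdorferi, which looks parental in SCID mice at roughly 10^4 organisms and impaired at roughly 10^3. That is an anecdotal finding in one mutant, so treat it as a reason to check yours.

1. Before the main run, give small SCID groups each strain at your current dose and a tenfold dilution. Harvest on day 28.
2. Look for a dose where the parent infects dependably and the mutant is clearly reduced. Keep your current dose if both qualify, or use the dilution if only it does. If the strains stay level, test closer to the parent's infectious threshold.
3. If the reviewer wants the immune contribution quantified, infect both hosts at matching doses and test the strain-by-host interaction. Expect to need more mice, with no guarantee of a precise answer.

Ask the editor for time to run the pilot, and leave the immune evasion claim out until then.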